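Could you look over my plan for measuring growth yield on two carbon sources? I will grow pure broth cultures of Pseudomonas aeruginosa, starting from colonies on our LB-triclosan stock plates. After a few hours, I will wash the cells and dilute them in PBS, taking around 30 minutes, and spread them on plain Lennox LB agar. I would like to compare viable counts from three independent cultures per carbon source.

The usual approach is to dilute in PBS and count colonies, and its flaw appears when the counting agar contains triclosan. About half an hour in PBS followed by plating on LB-triclosan lowers P. aeruginosa counts by a strain-dependent amount, in spite of intrinsic resistance. Such samples belong on Vogel–Bonner minimal agar instead.

Your counting plates are plain LB, so that combination never occurs. Triclosan is present only in the stock plates, before the broth growth and the washing. PBS is suitable for counts on plain LB, and pure cultures need no selection.

Treat all six cultures on the same schedule. Make tenfold dilutions with fresh tips, mix each well, and spread 0.1 mL from several dilutions in duplicate. Choose plates with about 30–300 colonies, then divide the mean count by 0.1 mL and by the dilution fraction. Average the duplicate plates within each culture, since the cultures are your independent replicates.

Go ahead with PBS and plain LB agar, and compare the carbon sources using the log-transformed counts.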